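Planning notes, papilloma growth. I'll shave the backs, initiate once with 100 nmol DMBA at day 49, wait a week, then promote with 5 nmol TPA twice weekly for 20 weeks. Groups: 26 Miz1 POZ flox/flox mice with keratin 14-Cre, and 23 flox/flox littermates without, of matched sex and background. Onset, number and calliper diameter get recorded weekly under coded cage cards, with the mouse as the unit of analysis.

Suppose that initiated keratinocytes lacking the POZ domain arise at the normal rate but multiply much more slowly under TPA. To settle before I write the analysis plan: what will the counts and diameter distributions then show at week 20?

DMBA fixes mutations, typically in Hras, in a few long-lived keratinocytes, and TPA expands those clones. A papilloma is counted only once it reaches roughly a millimetre, so the count depends on growth as well as initiation. Slow clones cross that threshold late, and some will never cross it within 20 weeks.

Could knockout tumours come from cells that escaped Cre? Such cells would have a growth advantage, but to erase the difference they would need to make up a sizeable share of the initiated population. Keratin 14-Cre acts throughout the basal epidermis and follicles from embryonic life, well before day 49. Rare escapers might add an occasional full-sized papilloma, which would barely move a comparison of 26 mice with 23.

At week 20, the knockouts should therefore have fewer visible papillomas per mouse and diameters shifted towards the small end, following a later onset. I'll compare counts by negative binomial regression and size by each tumour-bearing mouse's median diameter. A lower count will not in itself imply reduced initiation.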